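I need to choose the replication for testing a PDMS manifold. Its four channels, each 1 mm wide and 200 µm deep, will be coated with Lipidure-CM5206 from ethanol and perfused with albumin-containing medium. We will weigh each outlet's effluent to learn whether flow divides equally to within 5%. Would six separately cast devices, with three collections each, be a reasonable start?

This coating comes from a solvent that hardly swells its support, so it will probably be poorly anchored. Ethanol-applied Lipidure can leave PDMS adsorbing protein like a bare wall. For delivering scarce protein, I'd want the lasting protection given by 0.5 wt% in 1:9 (v/v) ethanol/chloroform.

But adsorption can only mislead me if it changes what I measure, which is the mass of liquid. A protein layer some nanometres thick in a 200 µm channel alters resistance by far less than 1%, and removes negligible weight. Albumin may well stick without affecting my answer.

I'll keep the ethanol recipe, average the three collections for each outlet, and treat the six devices as my independent replicates.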